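When does tidying a sample change the answer?

A chemist passes urine through a sorbent to remove interfering substances. Most compounds of interest come back in full, but some phenolic ones nearly disappear, possibly because the solvent cannot pull them off again. The extract then understates their share.

A soil scientist rinses separation salts out of a mineral fraction. Organic carbon leaves too, probably by dispersing and dissolving, and some soils lose more than others. Both workers remove a particular part of their target along with the nuisance.

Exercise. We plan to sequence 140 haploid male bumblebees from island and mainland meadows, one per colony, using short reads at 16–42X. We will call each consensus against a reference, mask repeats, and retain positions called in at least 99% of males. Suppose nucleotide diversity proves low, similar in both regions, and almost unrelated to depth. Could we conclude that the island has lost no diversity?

Solution. The 99% requirement corresponds to the sorbent or rinse, missing calls to the nuisance, and variants to the target that leaves with it. In fruit flies, variable sites fail most often, so strict completeness discards most variation, favours reference-like sequence and hides the shortened distances of shallow genomes. In bees this is a suspicion, but it could produce all three supposed results and conceal a real island decline.

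To check, tighten the required fraction of males gradually while tracking diversity and distance to the reference. Falling per-site values would show selective loss.

For the estimate itself, allow gaps and compare each pair wherever both have calls. Plot depth against distance to a panel about equally related to both regions, and keep males above the depth where it levels off. Derive that threshold from the bees themselves, and use males below it only in depth-matched comparisons.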